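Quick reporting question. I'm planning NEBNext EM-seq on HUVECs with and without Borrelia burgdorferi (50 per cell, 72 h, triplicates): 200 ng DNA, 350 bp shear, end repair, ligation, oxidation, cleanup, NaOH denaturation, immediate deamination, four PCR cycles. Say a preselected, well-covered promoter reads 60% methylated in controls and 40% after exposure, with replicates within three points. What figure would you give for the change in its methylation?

I first want to know whether anything besides methylation differs between these libraries. The exposed ones will contain Borrelia DNA. Fifty genomes of roughly 1.5 Mb against a 6,400 Mb diploid human genome is about 1% of the input, perhaps 10% or more allowing for multiple genome copies and growth. That costs some coverage, but bacterial reads should not align to the promoter, so they enter neither side of its methylated fraction. Total input is still 200 ng, so the enzymes face essentially the same load.

Next I wonder whether conversion errors really cancel. Incomplete oxidation leaves methylated cytosines open to deamination, lowering the reading, while incomplete denaturation or deamination raises it. Shared errors would shrink the difference slightly, by less than a point at ordinary efficiencies. To turn 60% into 40%, however, protection would have to fail at a third of methylated sites in every exposed replicate while working in the controls. I see no reason for that with purified DNA processed alike, and NaOH followed promptly by deamination is a standard route. The kit's pUC19 and lambda controls would expose a failure that large.

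I would report a decrease of 20 percentage points, from 60% to 40%, with a confidence interval calculated from the three cultures per group. That is a relative reduction of one third, but I would lead with percentage points to avoid ambiguity, and note in the methods that EM-seq counts 5mC and 5hmC together.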